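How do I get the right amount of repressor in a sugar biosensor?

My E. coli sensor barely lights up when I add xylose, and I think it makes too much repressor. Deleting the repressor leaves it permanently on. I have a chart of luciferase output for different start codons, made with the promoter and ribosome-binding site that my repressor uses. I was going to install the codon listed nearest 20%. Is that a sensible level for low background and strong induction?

That codon gives 20% on luciferase, but on your repressor it could give several times more or less. Ribosomes encounter the beginning of the coding region too, and its folding and any nearby starts probably help set the rate. Even the common start codons can trade places, and one listed as dead may work well.

Have the sensor pick the codon for you. Check the repressor's opening codons for a second in-frame start that could bypass your edit. Amplify with primers carrying N at each of the three start positions, and sequence the pool to verify that the bases are balanced.

Grow about 190 clones with and without xylose, including your present sensor. The chance of sampling any given codon is then 1 − (63/64)^190, or about 95%. Many clones may glow constantly because they make too little repressor. Keep those that are dark without sugar and bright with it, however odd their codons, and confirm them in fresh constructs.

This approach has been tested on few genes, so trust your own dose-response curves, and measure repressor protein before saying you lowered it.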